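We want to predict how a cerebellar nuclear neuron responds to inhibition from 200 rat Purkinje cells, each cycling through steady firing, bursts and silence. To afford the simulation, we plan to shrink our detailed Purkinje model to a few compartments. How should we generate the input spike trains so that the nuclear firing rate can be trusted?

The natural first move is to merge branches into three cylinders, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. But that length is an average, so the tree shortens. The model loses tonic firing, and the nuclear neuron therefore receives the wrong inhibition. Extra dendritic load does not repair this.

Now assume that the loss reflects overly tight coupling of somatic and dendritic spike generators, which is likely but unproven. Since axial resistance is ρl/(πr²), a long, thin cylinder would separate them. Insert one with active dendritic membrane next to the soma, initially 400 µm long and 3 µm across at 250 Ω·cm.

Conserving membrane totals requires C = original dendritic area / reduced area, including the insert. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C. Refit potassium accumulation to tonic duration, trying its coefficient divided by C first. Together these changes recover the cycle.

Tune length at your resistivity against every mode, searching both ways for missing bursts, which neocortical pyramidal models can lose at either extreme. Because the geometry is artificial, check synaptic responses before wiring in the 200 cells.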